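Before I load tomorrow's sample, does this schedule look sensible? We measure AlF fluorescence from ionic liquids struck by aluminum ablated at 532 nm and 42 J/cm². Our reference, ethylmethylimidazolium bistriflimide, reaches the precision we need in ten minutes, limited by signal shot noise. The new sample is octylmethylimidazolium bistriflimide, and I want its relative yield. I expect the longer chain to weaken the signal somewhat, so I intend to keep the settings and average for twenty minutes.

Yes, go ahead. Borrowing a reference's settings with a modest time allowance becomes risky when the anion changes, since that alone can alter AlF yield more than tenfold. Both of your liquids are bistriflimides, so your reference already supplies the response for the right anion.

1. Load and degas the sample as you normally do, and let the chamber reach its usual pressure. Clean the liquid holder between samples to prevent carryover.

2. Keep the ablation fluence, probe energy, probe transition, detector gain and liquid temperature the same for both.

3. Keep the twenty minutes. At high fluence, expect the octyl salt to give roughly four fifths of the ethyl signal, probably because fast projectiles penetrate the alkyl layer. With signal shot noise dominant, the required time is the reference time divided by the signal ratio. That gives 10/0.8, or about 13 minutes. Your allowance covers a ratio as low as 0.5.

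4. Record the reference, then the sample, then the reference again. If the two reference signals disagree by more than their usual scatter, find the drift and repeat the sequence.

5. Scan the same ablation–probe delays each time and subtract the background. Integrate over a common window that closes before wall-scattered AlF comes back into the probe beam.

6. Put the integrals on a per-shot basis, since the averaging times differ. Divide the octyl value by the mean of the two neighboring reference values.

7. Repeat the sequence to estimate the uncertainty, and report the ratio together with the fluence, because the effect of chain length tends to be larger at lower fluence.

The four-fifths estimate comes from one apparatus, and your first sequence will show how well it holds on yours. You do not need a separate pilot or a longer booking.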